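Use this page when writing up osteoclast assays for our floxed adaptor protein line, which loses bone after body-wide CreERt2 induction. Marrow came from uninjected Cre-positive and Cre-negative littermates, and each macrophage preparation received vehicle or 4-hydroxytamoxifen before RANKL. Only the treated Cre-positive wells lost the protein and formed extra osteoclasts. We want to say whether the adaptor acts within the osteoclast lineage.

The donors were never injected, so the gene was intact at harvest. Marrow can mislead when it has lived in a knockout animal and carries that environment's influence into culture. These cells had no such exposure, and the ordinary reading holds.

1. Calculate treated minus vehicle for each donor, because the wells are paired.
2. Subtract the Cre-negative mean from the Cre-positive mean to remove drug effects, and give a confidence interval.
3. Report a clear increase as support for an intrinsic role, since deletion occurred only in the isolated cells.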